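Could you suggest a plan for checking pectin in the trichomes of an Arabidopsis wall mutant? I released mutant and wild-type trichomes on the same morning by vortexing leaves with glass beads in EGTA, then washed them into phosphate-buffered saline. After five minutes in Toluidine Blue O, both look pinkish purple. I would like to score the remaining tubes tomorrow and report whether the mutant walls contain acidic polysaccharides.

Your five-minute stain is suitable, so carry on with it. A short exposure misleads when trichomes have been freed by gentle stirring. Those need about an hour, probably because dye enters undamaged walls slowly. Yours were vortexed with glass beads, and such trichomes take up the color within minutes, as both of your genotypes have done.

For each remaining tube, pipette 20 µL of suspension through a cut tip and add 20 µL of 0.02% (w/v) aqueous dye. Stagger the additions so that every sample gets five minutes. Give a quick rinse if free dye obscures the cells, mount in buffer and examine under bright field. Record pinkish purple, faint and clear trichomes separately, ideally with the genotype labels hidden.

You can report pinkish purple mutant walls as positive for acidic polysaccharides, consistent with the presence of pectin. Keep the claim qualitative, because a wall with somewhat less pectin can still stain well. If you later want to know whether the two genotypes contain equal amounts, that will take a chemical assay.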